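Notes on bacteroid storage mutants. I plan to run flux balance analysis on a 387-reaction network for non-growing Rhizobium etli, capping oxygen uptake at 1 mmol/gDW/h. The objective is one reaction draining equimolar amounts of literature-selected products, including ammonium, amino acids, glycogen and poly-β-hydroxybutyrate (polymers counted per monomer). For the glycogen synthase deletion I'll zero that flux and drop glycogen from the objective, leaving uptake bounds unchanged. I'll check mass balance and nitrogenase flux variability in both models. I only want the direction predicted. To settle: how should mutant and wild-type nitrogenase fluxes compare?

Flux balance analysis maximises flow through the objective reaction, and because that reaction drains its products in fixed proportions, they all rise and fall together. With N2 as the nitrogen source and no other nitrogen outlet, nitrogenase flux is proportional to the objective flux. The oxygen cap limits respiratory ATP, which must cover both fixation, at about 16 ATP per N2, and synthesis of the other products.

Making glycogen from dicarboxylates costs carbon and ATP for gluconeogenesis and ADP-glucose formation. Removing it makes each unit of objective cheaper while leaving its nitrogen content unchanged, so the same resources support more units.

Could my arbitrary equal weights decide the direction? For a different weighting to reverse it, making glycogen would have to help fixation, for example by disposing of surplus reductant. But glycogen synthesis from malate is roughly redox neutral, and from succinate it generates extra reducing equivalents. It is a net cost at any positive weight. A smaller glycogen coefficient would shrink the gain and a larger one would increase it, but neither would change its sign, which is all I need.

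The planned variability check will show whether nitrogenase flux is pinned at each optimum, and a tie would be expected only if some limit unrelated to carbon or energy were binding.

The model should therefore predict higher nitrogenase flux in the glycogen synthase mutant than in the wild type.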